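Anyone growing cyanobacteria would assume that a solvent tolerated in one medium is safe in the next. Yet dodecane, floated on cultures to catch volatile products, barely affects growth on nitrate and can inhibit sparse cultures on urea, for unknown reasons.

Fungal geneticists face a similar surprise. Deleting the enzyme Och1 makes no visible difference to Aspergillus sugar chains in minimal medium, but does in complex broth, which probably induces the gene. The shared pattern is that "no effect" holds only for the circumstances tested.

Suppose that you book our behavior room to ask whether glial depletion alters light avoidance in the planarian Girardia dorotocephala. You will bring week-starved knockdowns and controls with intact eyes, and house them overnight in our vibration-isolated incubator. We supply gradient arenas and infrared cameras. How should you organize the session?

Testing straight from that incubator covers just one circumstance, so any requirement arising in another would be missed. Rest takes the place of nitrate or minimal medium, and glia could be written off as Och1 might be. Here, however, the condition to vary is recent activity rather than food.

Glia-depleted planarians can perform almost normally until they undergo prolonged light and shaking. Treat that as a possibility in your species, which needs its own settings. Try spare controls for 20 minutes at 50 to 100 rpm under a direct lamp, checking for warming and reducing the challenge if they falter. Then assay both groups before and promptly after it, looking for a greater decline in knockdowns.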